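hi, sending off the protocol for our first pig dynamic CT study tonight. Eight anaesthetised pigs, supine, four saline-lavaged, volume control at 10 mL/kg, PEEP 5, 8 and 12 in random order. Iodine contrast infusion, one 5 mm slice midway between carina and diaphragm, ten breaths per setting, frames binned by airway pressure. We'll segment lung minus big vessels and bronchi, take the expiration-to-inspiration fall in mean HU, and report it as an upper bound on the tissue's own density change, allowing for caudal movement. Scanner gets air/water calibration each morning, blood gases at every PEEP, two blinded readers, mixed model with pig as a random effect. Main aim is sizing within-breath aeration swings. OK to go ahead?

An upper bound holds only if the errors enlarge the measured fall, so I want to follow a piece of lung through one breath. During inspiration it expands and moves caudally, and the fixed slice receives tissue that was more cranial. Is that incoming tissue lighter or denser than what it replaces? Basal collapse suggests that cranial lung is better aerated overall, but the slice moves only by millimetres, so what counts is the gradient immediately beside it. At this level, moving cranially also means approaching the hila, where there is more vessel and airway wall, and masking the largest branches will not remove all of it. The incoming lung could well be denser. In that case motion would cancel part of the fall, and your number would understate the tissue's change, making it conservative instead of an upper bound.

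The error is roughly the local gradient multiplied by the displacement, and both may change with PEEP and lavage. Calibration, blinding and the mixed model cannot recover either from a single slice. Findings on this gradient are mixed between laboratories, so its direction needs checking in your own pigs.

I would go ahead, but remove the upper-bound claim tonight and call the result a fixed-plane change that may underestimate the swing. Add a motion measurement at each PEEP, using three adjacent slices during ventilation for the gradient and registered expiratory and inspiratory volumes for the displacement. If density rises cranially, report the observed fall as conservative, with the estimated correction beside it.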